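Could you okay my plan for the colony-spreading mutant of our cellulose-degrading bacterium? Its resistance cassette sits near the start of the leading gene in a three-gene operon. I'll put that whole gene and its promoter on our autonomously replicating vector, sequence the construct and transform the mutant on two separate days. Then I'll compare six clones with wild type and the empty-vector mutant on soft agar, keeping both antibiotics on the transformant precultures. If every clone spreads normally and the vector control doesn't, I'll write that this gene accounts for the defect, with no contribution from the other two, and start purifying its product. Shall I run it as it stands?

What must the rescue exclude? The cassette could silence the two downstream genes. Normally, rescue by the first gene alone argues strongly against that explanation. The empty vector controls for plasmid effects. Sequencing and independent transformations make a faulty construct or chance suppressor unlikely.

Does that logic assume anything? It assumes that the plasmid stays separate from the chromosome. Your insert carries the promoter and the whole gene. Since the cassette sits near the start, most of that gene offers homology downstream of it.

What would one crossover there produce? It would join the plasmid's promoter and intact start to the rest of the chromosomal operon. All three genes would be expressed again. The cassette would remain in a displaced copy, and the vector marker would remain too. Both antibiotics would therefore allow this outcome. The empty vector couldn't repair the operon this way.

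Is that likely in all six clones? With a stable plasmid, I would say no. But a colony-spreading cellulose degrader makes me think of Cytophaga, where replicating vectors often use the chromosomal origin. Such vectors can be unstable and can integrate under selection. I don't know that yours is one. If it is, the same event could recur on both days. Soft agar could also enrich repaired cells, because they would be the ones moving outward.

Would the plate tell me which had happened? No, true complementation and operon repair could look identical.

I would run it with one addition before starting purification. Test cells from the spreading edges by PCR, using a vector primer and a chromosomal primer beyond the cloned region, alongside a check of the original insertion. I consider integration a real but unproven risk. If the locus is unchanged, you can attribute the defect to this gene, though the other two may still function in spreading.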